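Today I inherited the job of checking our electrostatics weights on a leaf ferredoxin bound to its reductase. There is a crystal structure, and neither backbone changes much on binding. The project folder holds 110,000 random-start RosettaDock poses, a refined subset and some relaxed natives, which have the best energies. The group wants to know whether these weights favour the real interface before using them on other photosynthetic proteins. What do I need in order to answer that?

A short docking search stays near its starting placement, and refinement only captures poses within about 3–4 Å interface RMSD of a funnel. My natives were handed their funnel, while competitors needed luck. Faulty weights could therefore look correct. Neither polishing the best clusters nor comparing halves of this run would exclude basins it never reached.

Above all, I need new competitors from replica exchange, where poses can unbind while hot and settle elsewhere when cold.

1. I will set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts. A pilot scan will give me three temperatures, from mostly bound to mostly unbound, with overlapping energy distributions and about 25% swap acceptance.
2. To stop drifting, I will harmonically penalise centre separation beyond R1 + R2 + 8 Å, each R being that partner's largest centre-to-surface distance.
3. I will run four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Two will cap the contact reward at −10 Rosetta units, since uncapped scoring overfavours large interfaces but capping erases local differences.
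4. After discarding the hottest level and low-resolution interchain scores above +10, I will refine everything left, because coarse rankings are unreliable.
5. My reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex.
6. I will plot interface energy, meaning complex minus separated partners, against interface RMSD for both sets. Decoys below both the reference's median energy and its 75th-percentile RMSD count as native recoveries.

I want repeated binding and unbinding, agreement between simulations and densely populated funnels. If I see those and the native basin is clearly lowest, the weights pass provisionally, since the coarse score can still hide all-atom minima. A clearly deeper non-native basin from any search means failure, though I should check whether fixed-backbone clashes explain a poor native score. Anything else is inconclusive.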